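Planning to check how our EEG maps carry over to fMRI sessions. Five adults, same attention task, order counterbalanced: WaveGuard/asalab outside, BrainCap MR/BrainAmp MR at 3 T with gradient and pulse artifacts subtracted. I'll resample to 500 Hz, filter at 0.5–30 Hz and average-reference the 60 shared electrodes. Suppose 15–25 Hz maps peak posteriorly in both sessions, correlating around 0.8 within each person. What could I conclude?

Matching the electrodes, reference, sampling rate and filters makes the maps comparable, and counterbalancing limits order effects. A correlation of 0.8 means that each pair shares roughly 64% of its spatial variance.

The cap and amplifier change along with the setting, so could they alter my reading? Both amplifiers should respond almost flatly at 15–25 Hz, and an overall gain difference leaves a spatial correlation untouched. Small shifts in electrode position would tend to reduce agreement, as would residual scanner artifacts. Separating equipment from environment would matter if I had a large mismatch to explain. Here the maps agree despite both changes, and carrying over to fMRI involves both anyway.

I'll show all five pairs of maps with their correlations, which describe the pattern's shape rather than its absolute power. I could conclude that, in these five adults, the posterior 15–25 Hz distribution during this task carries over well from our ordinary EEG setup to the 3 T sessions after artifact correction.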